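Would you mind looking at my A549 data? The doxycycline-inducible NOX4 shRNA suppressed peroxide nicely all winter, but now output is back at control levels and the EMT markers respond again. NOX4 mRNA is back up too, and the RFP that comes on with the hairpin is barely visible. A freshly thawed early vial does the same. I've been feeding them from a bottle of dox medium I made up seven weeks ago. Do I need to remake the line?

Probably not. My best bet is that the doxycycline in that seven-week-old bottle has degraded. The RFP and hairpin have gone off together, which points to failed induction, and an early vial doing the same argues against the line having drifted or silenced. Dox loses activity in medium, especially with light and repeated warming.

Make a fresh stock, ideally from powder, at 1 to 10 mg/mL in water. Filter it and freeze single-use aliquots at -20°C, protected from light. Add it to the medium just before feeding, at the concentration that worked all winter (usually 0.5 to 1 µg/mL), and replace it every 48 hours.

To confirm, plate the cells with no dox, the old medium, and fresh medium with fresh dox, using both your current culture and the early thaw. RFP should be showing by 24 to 48 hours and strong by 72 in the fresh dox wells only. Check NOX4 mRNA at 72 hours, and allow four to five days of induction before repeating the peroxide and EMT assays so the existing protein can turn over.

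If fresh dox fails too, try another lab's working stock over 0.1 to 2 µg/mL, and check your RFP imaging with a known positive sample. If only the early vial recovers, or induction is patchy, you have some silencing or outgrowth of nonexpressing cells. Go back to the early vial, reselect with the vector's antibiotic, and if necessary sort the RFP-bright cells after a short induction. I'd only retransduce if early cells stay dark with dox you know is active.

Do flag the experiments fed from that bottle, since knockdown may have been fading for weeks, and check NOX4 in any saved RNA before using them. From now on, a quick look at the RFP before each experiment will catch this early.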